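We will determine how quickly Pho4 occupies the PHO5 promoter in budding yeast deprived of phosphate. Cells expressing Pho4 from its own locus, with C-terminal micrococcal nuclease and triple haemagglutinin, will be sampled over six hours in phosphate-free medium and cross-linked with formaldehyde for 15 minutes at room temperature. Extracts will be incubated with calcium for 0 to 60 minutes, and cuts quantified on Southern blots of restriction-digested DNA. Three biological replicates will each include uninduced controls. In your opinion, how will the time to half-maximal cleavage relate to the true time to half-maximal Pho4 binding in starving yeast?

The comparison depends on how the assay's timescales stand against the biological one. Yeast must draw down internal phosphate, including vacuolar polyphosphate, before Pho4 becomes fully active and the promoter opens, so half-maximal occupancy should take roughly one to two hours. Formaldehyde enters quickly and probably arrests the response within minutes. Even the full 15 minutes is only about an eighth to a quarter of that half-time. Calcium incubation follows fixation and adds no starvation time.

Saturation could matter more, because each promoter can be scored as cut only once. If a few nuclease molecules moved between promoters, low occupancy could eventually give complete cleavage, making binding appear early. Here, however, cross-linked Pho4 cuts mainly the DNA to which it is attached. Prolonged digestion therefore approaches a plateau set by the fraction of promoters carrying captured Pho4. A roughly constant capture efficiency, whether 20% or 60%, cancels on normalisation, and the calcium series and uninduced controls will expose late background cutting.

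The fusion might also weaken activation, delaying nucleosome removal and binding at UASp2. To change the answer, it would need to slow the response by a substantial fraction of an hour. The tag lies near the DNA-binding domain, but Pho4 generally tolerates C-terminal fusions, its activation domain is near the other end, and expression is native. A large delay is unlikely, and comparing acid phosphatase induction with the untagged parent would reveal one.

The time to half-maximal cleavage should therefore approximate the true binding half-time, within roughly 10 to 20 minutes if sampling is that frequent. Cleavage should be expressed as a background-corrected fraction of lane signal at a consistent calcium time and normalised to its induced plateau. UASp1 and UASp2 are best scored separately, since the initially nucleosomal UASp2 may fill later.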